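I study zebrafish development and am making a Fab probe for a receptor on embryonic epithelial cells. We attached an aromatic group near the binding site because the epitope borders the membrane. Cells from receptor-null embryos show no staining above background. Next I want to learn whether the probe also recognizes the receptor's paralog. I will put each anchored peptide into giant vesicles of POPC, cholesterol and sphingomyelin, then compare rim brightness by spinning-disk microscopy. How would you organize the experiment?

What stands out is that your aromatic probe will meet cholesterol-rich membranes with nothing covering them. It could bind the lipid in both preparations, and you would wrongly conclude that it recognizes the paralog. Cholesterol favors such binding, probably because its small headgroup leaves hydrophobic patches accessible. Your null cells are likely protected by their glycocalyx, so supply an artificial equivalent.

Begin without any peptide. Make six batches with 0, 1, 2, 3, 4 and 5 mol% DSPE-PEG2000, splitting the balance 2:2:1 among POPC, cholesterol and sphingomyelin. The default batch is 38.8:38.8:19.4 plus 3 mol% PEG-lipid, with a trace of dye in place of some POPC.

Expose each batch to the probe and, separately, to unconjugated Fab. Use your intended concentration, for instance 250 nM for 15 minutes. Image at least 20 vesicles per sample through the equator and calculate rim intensity divided by background. A value of 1 indicates no detectable binding. Carry forward the lowest PEG content at which the probe falls to the unconjugated Fab's reading. Your paralog comparison depends on this baseline more than anything else, and each new lipid blend needs its own titration.

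Next, mix each anchored peptide into those lipids in organic solvent at 1:250 peptide to lipid, and electroform. Test both proteins against the receptor peptide, the paralog peptide, a receptor peptide with its essential residues changed to alanine, and no peptide. Paralog signal indicates cross-reactivity only when the last two are blank.

Also put the receptor peptide into PEGylated POPC, where about 5 mol% coating may be required. This positive control matters because unconjugated Fab may be unable to reach a membrane-adjacent epitope in the stiffer mixture, even when the peptide is present.

Finally, compare the specificity with wild-type and null cells. The recipe has been established for only one Fab, and it does not promise the affinities you would find in an embryo.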